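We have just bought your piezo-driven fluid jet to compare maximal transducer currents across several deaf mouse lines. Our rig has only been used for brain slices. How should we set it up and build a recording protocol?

Start by getting reproducible, saturating currents from wild-type apical outer hair cells at P5 to P7. Your slice rig needs a 60x immersion objective, a second manipulator and an analog output for the driver.

Fill the jet with bath solution, purge bubbles and null resting flow. Position an 8 to 10 µm tip about 10 µm from the bundle, along its sensitive axis. Use CsCl internal, 1.3 mM bath calcium and no aminoglycosides.

Hold at -80 mV with series resistance below 10 megohms. Deliver 100 ms bursts at 50 Hz, increasing within the driver's limits until peak-to-peak current plateaus, typically around 0.7 to 1.2 nA.

Match age and cochlear position, interleave littermates blind, and check saturation in every cell, since mutant bundles may need different drive. Those with extra or thickened rows can split before saturating, so try an excitatory step between two identical, moderate bursts. A larger second response suggests missed current. Report unsaturated responses as lower bounds.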